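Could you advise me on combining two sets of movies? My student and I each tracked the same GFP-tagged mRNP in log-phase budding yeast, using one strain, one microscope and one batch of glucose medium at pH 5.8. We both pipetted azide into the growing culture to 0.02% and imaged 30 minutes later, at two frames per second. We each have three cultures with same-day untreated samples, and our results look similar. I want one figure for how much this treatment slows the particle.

You can pool them. Azide datasets become hard to combine when the drug reached the cells by different routes. Direct addition can slow particles about twice as much as the same dose given in glucose medium after a sugar-free wash, possibly because it acidifies the cytosol more. You both added it straight to growing cultures, with the same medium and timing, so you have six replicates of one treatment and need no extra comparison of protocols.

For each sample, calculate the ensemble mean square displacement and take its slope over the first ten lags as the effective diffusion coefficient, K. Use the same tracking settings for everyone's movies. Calculate slowing as 1 − K(treated)/K(untreated), pairing each treated sample with its own control.

Report the mean of the six values with a confidence interval, counting cultures as the replicates. Plot the individual values too, marked by who collected them. In the legend, call the result the slowing after 30 minutes in 0.02% azide added directly to the culture.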